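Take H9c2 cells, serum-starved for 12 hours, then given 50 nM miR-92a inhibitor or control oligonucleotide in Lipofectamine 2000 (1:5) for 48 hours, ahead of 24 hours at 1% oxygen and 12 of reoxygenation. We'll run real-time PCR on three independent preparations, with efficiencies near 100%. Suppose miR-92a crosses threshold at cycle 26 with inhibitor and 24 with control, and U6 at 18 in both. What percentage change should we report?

Let's follow a cell through this. It is starved, takes up lipid and oligonucleotide for two days, then goes through hypoxia and reoxygenation. Any of that could shift miR-92a, including the transfection itself. But our control cell receives the same lipid, a synthetic oligonucleotide and the same stresses. For the procedure to explain the result, it would have to act fourfold differently between matched treatments, which is implausible. U6 also gives no sign of unequal input.

Now let's follow miR-92a. By harvest, 84 hours after transfection began, a typical stabilised inhibitor should still be present. It can hold the microRNA in a duplex without destroying it, and inhibitor carried through extraction can hinder reverse transcription. That could account for a substantial part of the shift, so we should describe what we measure as detectable miR-92a. Claiming functional inhibition would take a derepressed target or reporter.

Our ΔCt is 26 − 18 = 8 with inhibitor and 24 − 18 = 6 with control. ΔΔCt is therefore 2, and with doubling each cycle the relative level is 0.25. We should report a 75% decrease in detectable miR-92a, normalised to U6, relative to the control oligonucleotide after hypoxia and reoxygenation.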